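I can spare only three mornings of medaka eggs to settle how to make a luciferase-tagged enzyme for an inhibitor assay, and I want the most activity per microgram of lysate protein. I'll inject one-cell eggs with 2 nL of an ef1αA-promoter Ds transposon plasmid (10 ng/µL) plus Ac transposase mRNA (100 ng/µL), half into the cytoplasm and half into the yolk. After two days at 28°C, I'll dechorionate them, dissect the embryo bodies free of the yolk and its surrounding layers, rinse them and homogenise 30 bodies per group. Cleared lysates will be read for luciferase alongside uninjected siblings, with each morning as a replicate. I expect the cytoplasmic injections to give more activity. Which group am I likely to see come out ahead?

The comparison depends on where the injected material ends up and which tissue reaches the assay. Cytoplasmic injection puts plasmid and transposase mRNA directly into the cell that forms the embryo. The medaka yolk is a separate, membrane-bounded compartment, and it cannot be relied on to deliver material to the blastomeres as zebrafish yolk does.

The yolk is not necessarily an inactive destination, however. DNA deposited there could reach the yolk syncytial layer, where a broadly active ef1αA promoter might drive strong expression without integration. That could make yolk injection competitive in whole-egg lysates. Here, though, the yolk and its surrounding layers are removed and the bodies rinsed, so such activity would mostly be discarded. Small remnants could add scatter, but would have to be exceptionally active to reverse the ranking. The dissection also removes the bulk yolk protein that would otherwise distort activity per microgram.

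The injected material could itself work against the cytoplasmic group, since DNA, transposase activity and needle damage can all impair development. The doses come to 20 pg of plasmid and 200 pg of mRNA, which are moderate for fish embryos, although 2 nL is an appreciable volume for the cell. Some losses are possible, but they would chiefly reduce the number of usable embryos. With 30 bodies per group and normalisation to protein, fewer or smaller survivors would not in themselves lower specific activity. Nor does the advantage depend on efficient transposition, because unintegrated plasmid can still be expressed at two days.

Enzymatic dechorionation, if used, could introduce proteases that attack the fusion protein, but the bodies are rinsed before lysis and both groups are handled alike. Clearing could remove insoluble enzyme, but both groups make the same protein in the tissue being sampled. Uninjected siblings establish the background, pooling averages out much of the mosaic expression, and comparing groups within each morning accounts for clutch quality. Three replicates should reveal a large difference, even if they estimate its size only roughly.

Nothing in the preparation is likely to overturn the advantage of direct delivery. I expect the cytoplasmic group to give more activity per microgram of embryo-body protein, and recommend using the three mornings as planned.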